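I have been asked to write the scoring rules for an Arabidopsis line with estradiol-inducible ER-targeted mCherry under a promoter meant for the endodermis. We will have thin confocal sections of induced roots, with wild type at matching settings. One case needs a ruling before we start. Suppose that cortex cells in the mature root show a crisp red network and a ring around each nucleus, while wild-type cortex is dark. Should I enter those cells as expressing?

My first thought is the halo. One estradiol-inducible ER-mCherry cassette in Arabidopsis roots gives weak red signal in the neighbors of expressing cells, and the endodermis is one of the sources for which this is known. That signal fills the nucleus and cytoplasm and fades with distance. If I were being asked about a diffuse glow in the cortex, I would leave those cells unassigned and use ER-targeted CFP to place the boundary.

The case in front of me specifies a network and a ring around the nucleus, however. That is ER localization, which the halo does not have, whatever its cause. The wild-type cortex is dark at the same settings, so autofluorescence does not account for it either. The ordinary reading holds, even though the promoter was meant for another layer.

I will write the procedure as follows.

1. I will identify the layers by their position in the root, without using the red signal to decide which is which.

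2. I will view a thin section through the nucleus of each cortex cell being scored, with the exposure suited to that cell.

3. I will compare it with the same region of a wild-type root, using identical acquisition and display settings.

4. I will count a clear network or perinuclear ring above background as expression. Some additional signal inside the nucleus will not disqualify the cell.

5. I will record the position along the root. Near dividing cells I would allow for protein inherited through division, but this ruling concerns mature cortex.

I do not need to build another reporter line to settle this case, and I should not discard good signal simply because it is unexpected. Cortex cells that fit the description go into the table as expressing, and I will report the domain as including them.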